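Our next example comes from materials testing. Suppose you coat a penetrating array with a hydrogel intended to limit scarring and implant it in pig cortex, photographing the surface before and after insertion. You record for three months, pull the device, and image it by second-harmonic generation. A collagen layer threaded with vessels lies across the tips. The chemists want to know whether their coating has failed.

Calling this scar could condemn a good coating, because ordinary pia is collagenous and can come away with the device. Keep those vessels in the image. Trace them from the tip side, flip the tracing, and lay it over the implant site photographed before insertion. Matching paths identify original pia, which stays out of the fibrosis score, although scar may coexist. Evidence for this approach is slim, so confirm that misaligned overlays fit worse. Then consult those electrodes' recordings. Large spikes through the final sessions favour pia displaced at removal, while weak signals cannot settle whether the tips ever entered cortex.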